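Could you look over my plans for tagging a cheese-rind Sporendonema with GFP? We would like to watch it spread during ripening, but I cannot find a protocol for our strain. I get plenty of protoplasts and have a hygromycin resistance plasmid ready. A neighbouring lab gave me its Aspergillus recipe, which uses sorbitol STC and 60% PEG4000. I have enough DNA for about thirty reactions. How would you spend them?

Spend 27 of them finding out which sugar and PEG concentration your strain needs. The sugar in STC looks like simple osmotic support, yet it can decide whether you get any transformants. Repeating the borrowed recipe could use all your DNA on empty plates.

1. Make three buffers containing 50 mM Tris-HCl (pH 8.0), 50 mM calcium chloride and 200 g/L of mannitol, sorbitol or sucrose. Mannitol barely dissolves at that level, so warm it and watch for crystals.
2. Prepare 20%, 40% and 60% PEG4000 in each buffer.
3. Run all nine pairings three times, suspending the protoplasts in the matching buffer. Use one protoplast preparation, equal DNA and a single plating medium, and add controls without DNA.
4. Keep the pairing with the most transformants, even if another sugar gives better regeneration. Verify them by PCR and fluorescence after six subcultures.

You need the whole grid because a poor PEG level can make every sugar look useless. Mannitol with 40% PEG is the starting choice for Ilyonectria, on slim evidence, but your mould may well prefer sorbitol or sucrose.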